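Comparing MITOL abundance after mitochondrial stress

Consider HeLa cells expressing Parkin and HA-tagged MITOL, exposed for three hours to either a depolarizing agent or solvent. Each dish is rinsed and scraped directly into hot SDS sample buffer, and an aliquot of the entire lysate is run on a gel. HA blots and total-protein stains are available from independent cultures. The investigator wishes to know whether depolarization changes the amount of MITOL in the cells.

Before interpreting a MITOL band, ask whether the preparation could have sent some of the protein elsewhere. This matters when cells are homogenized without detergent and separated by centrifugation. Although it is a four-pass membrane protein, tagged MITOL can then be shed appreciably into the soluble fraction, perhaps through continuing p97 activity. Such preparations call for sequential spins and NMS-873 in the lysis buffer, with a vehicle control because the additive's own role is unconfirmed.

Here, hot SDS denatures the cellular enzymes at harvest, and no fraction is set aside. MITOL enters the same sample wherever it resided. The standard immunoblot analysis therefore applies, with no need for an inhibitor or additional spins.

Choose an exposure within the linear range and subtract local background from each HA band. Divide by the total-protein signal in that lane. Next, divide each treated value by its matched solvent value, and summarize these ratios across the independent cultures.

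The result is the fold change in total tagged MITOL. An unchanged total remains compatible with movement between organelles, which requires a separate measurement.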